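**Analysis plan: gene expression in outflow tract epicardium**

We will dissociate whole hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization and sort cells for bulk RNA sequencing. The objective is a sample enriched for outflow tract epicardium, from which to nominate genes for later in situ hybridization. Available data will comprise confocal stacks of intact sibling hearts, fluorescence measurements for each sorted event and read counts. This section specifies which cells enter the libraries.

Events positive for both reporters arise in such sorts when cells stick together, and also because some ventricular epicardial cells display weak myocardial signal. Whether that signal reflects low transgene expression or membrane from adjacent muscle is unresolved. In a study of the ventricle, rejecting these events would sacrifice relevant cells, and there would be reason to retain the singlets among them.

Our target is the outflow tract. Under either explanation, the epicardial cells removed by a strict gate are ventricular, and their loss serves our objective. Admitting them would dilute the target population and could introduce myocardial RNA. The conventional gate is therefore appropriate, and the work will proceed as follows.

1. We will use the sibling stacks to document the position of epicardial cells bearing mCherry at the sorting stage.
2. We will establish fluorescence boundaries from non-fluorescent hearts and from hearts carrying each reporter separately.
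3. After removing debris, dead cells and doublets, we will record the mCherry distribution of all EGFP-positive cells.
4. We will collect EGFP-positive, mCherry-negative cells as the epicardial sample, and cells positive for mCherry alone as cardiomyocytes.
5. We will contrast the two fractions for postnb, wt1a and aldh1a2, which should be higher in epicardium, and for ttn.2 and myh7, which should be higher in muscle. This is a screen for gross contamination and will not be presented as proof of purity.

Only some ventricular epicardial cells carry the red signal, so others will probably remain in the sample. We will accordingly describe it as probably enriched for outflow tract epicardium, without attaching a figure to the enrichment. The regional expression of individual candidates will be determined by the planned in situ hybridization.

All libraries for the epicardial sample will be prepared from the strict gate, with double positives excluded.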